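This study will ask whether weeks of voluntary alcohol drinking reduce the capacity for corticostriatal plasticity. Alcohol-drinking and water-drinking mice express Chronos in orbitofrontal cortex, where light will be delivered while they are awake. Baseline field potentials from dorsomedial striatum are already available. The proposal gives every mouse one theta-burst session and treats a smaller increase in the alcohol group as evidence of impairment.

The comparison depends on theta-burst potentiating the orbitofrontal pathway in awake water drinkers, and it probably will not. Although slice protocols succeed in certain awake preparations, theta-burst and 5 Hz do little in this one, while minutes of 60 Hz produce marked depression. Two flat curves could therefore be misread as showing that alcohol spares plasticity.

Because this expectation rests on little evidence and findings conflict across labs, we will first test all three protocols in separate water drinkers, including 60 Hz for five minutes. Time-matched controls will receive test pulses only. We will record for half an hour before and after induction, compute 100 × amplitude / mean baseline amplitude, and average electrodes by animal.

The main experiment will use a protocol whose change clearly differs from the controls' change. Each drinking group will have its own controls, and we will report (alcohol stimulated − alcohol control) − (water stimulated − water control), with a confidence interval.

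If we select 60 Hz, conclusions will concern depression of evoked responses over tens of minutes. Capacity for potentiation will remain untested.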